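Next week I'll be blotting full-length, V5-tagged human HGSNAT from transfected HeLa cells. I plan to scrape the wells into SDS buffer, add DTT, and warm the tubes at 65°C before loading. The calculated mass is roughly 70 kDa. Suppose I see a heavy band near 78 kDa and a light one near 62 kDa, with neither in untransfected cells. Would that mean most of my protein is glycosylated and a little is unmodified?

No. The 62 kDa band is the monomer, and it already carries glycans. Your preparation gives mainly the higher species, which is probably an aggregate. Untransfected cells establish specificity but cannot identify either form, so add this comparison.

1. Reserve half your cells for direct 2% SDS extraction and your usual heating.
2. Freeze-thaw the rest six times in PBS with 1% protease inhibitor cocktail, then spin at 100,000 g for 30 minutes at 4°C.
3. Homogenize the membranes in TBS with 1% dodecyl maltoside and inhibitors. Rotate overnight at 4°C and respin.
4. Give supernatant and pellet a night at room temperature in reducing buffer with 2% SDS.
5. Load all three at equal cell equivalents. The pellet lane catches anything left unextracted.

Follow the entire gentle procedure, since the gain in monomer can't be credited to skipping heat alone. If the harsh lane gains 78 kDa signal while losing 62 kDa signal, report a probable aggregate above a glycosylated monomer.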